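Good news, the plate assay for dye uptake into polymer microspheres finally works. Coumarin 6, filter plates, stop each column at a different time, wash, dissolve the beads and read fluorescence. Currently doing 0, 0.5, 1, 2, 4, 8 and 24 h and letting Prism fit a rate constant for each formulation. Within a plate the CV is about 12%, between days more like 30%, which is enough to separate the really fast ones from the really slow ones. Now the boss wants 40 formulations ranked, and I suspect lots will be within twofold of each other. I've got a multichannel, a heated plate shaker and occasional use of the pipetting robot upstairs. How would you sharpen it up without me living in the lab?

I'd check the fit first. Uptake into polymers often starts with a fast diffusion transient, so an exponential forced through zero can look fine yet inflate k by different amounts for each formulation, scrambling close ranks. Refit your existing curves in Prism with Y0 free and the zero point omitted. If Y0 is negligible and k agrees, the simple fit will do.

Then go after the day-to-day variation, by putting the same reference formulation on every plate and ranking each rate relative to it. Much of that 30% is probably shared across a plate and will cancel. Check this in your existing runs: if formulations rise and fall together, normalising will help. If they move independently, look at bead dispensing and washing.

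Make single-use aliquots from one dye stock, fix the solvent percentage and preheat everything. Coumarin 6 is barely soluble in water and sticks to plastic, so prepare the working solution in glass at a fixed time before use. Keep dye depletion below 10%. Seal the plates, keep them dark and resuspend the beads before every dispense. Include bead-free wells to catch dye retained by the filter, plus dye standards in your dissolving solvent.

Next, stagger the starts and stop everything together, so each plate gets one identical wash. Try 5, 15 and 30 minutes, then 1, 2, 4, 8 and 24 h, which needs one addition the day before and the rest within a working day. With times down the eight rows, a plate holds ten formulations, the reference and a blank column. That makes four plates per run. Do three runs on separate days, reshuffling positions, since extra days buy more than extra wells. If beads change while waiting in buffer, add them at each start time.

Fit blank-subtracted data with a separate intercept and plateau for each formulation, then average the log ratios to the reference. Flag curves that don't level off, as their rate constants will be unreliable. Check bead sizes too, because diffusion-limited rates scale with the inverse square of diameter.

If normalising gets you to 15%, three runs should separate roughly 1.5-fold differences, though with a large transient even the free-intercept k can be off about twofold. Give the boss tiers with confidence intervals, then rerun the top ten together with denser early sampling. Also fit those numerically to dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] from q = 0, where r0 is the initial rate and τ the transient's relaxation time, and call ranks that depend on the model ties. Save the robot for dispensing beads, where it needn't be available all day.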